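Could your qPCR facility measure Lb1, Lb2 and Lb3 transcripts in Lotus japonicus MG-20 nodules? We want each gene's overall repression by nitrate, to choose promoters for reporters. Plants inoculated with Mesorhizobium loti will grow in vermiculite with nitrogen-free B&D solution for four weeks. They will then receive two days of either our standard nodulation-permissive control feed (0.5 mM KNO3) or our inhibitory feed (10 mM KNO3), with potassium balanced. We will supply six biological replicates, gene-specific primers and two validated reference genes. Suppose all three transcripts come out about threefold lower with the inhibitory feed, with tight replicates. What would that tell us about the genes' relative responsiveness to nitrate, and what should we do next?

Start with what the nodules experience. For four weeks they receive no nitrate, and their leghemoglobin transcripts build up to high levels. Then one group gets 10 mM nitrate and the other gets 0.5 mM. Both groups are therefore meeting nitrate for the first time, and no plant reaches harvest in the untreated state.

That matters because a feed that permits nodulation need not leave every nodule gene alone. Imagine two genes that each start at 100 units. One stays at 100 in the control feed and falls to 33 in the inhibitory feed. The other falls to 30 and 10. Both give a threefold difference, yet their overall repression is threefold and tenfold. These numbers are only an illustration, and two days of weak feed, diluted in damp vermiculite, may do very little. Tight replicates cannot tell us, though, because every control shares the same exposure.

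Next the nodules become RNA and then cDNA. The three genes have similar sequences, but your specific primers should keep their signals apart. Losses during extraction and reverse transcription are handled by the two validated references, and six replicates should comfortably resolve a threefold change. Balanced potassium removes another explanation. Transcript levels also reflect RNA decay, but that is acceptable for a shortlist, since the reporters themselves will test the promoters.

Yes, we can measure them. That result would show similar responses between 0.5 and 10 mM, leaving overall repression unranked. Unequal repression by the control feed is a real risk, though I cannot say it occurs. Add six replicates kept nitrogen-free, with potassium balanced, and harvest them alongside the other groups. Choose your promoters from each gene's fall against that baseline.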